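A lipid biochemist who feeds cells fluorescent sulfatide would naturally expect to find its breakdown products inside them. From my reading, though, the products largely move out into the medium. Anyone who aspirates the dish and extracts only the cells will judge breakdown to be slower than it is.

Migration assays have a similar gap. Cells are counted on the underside of a porous membrane, but in long runs some cross and then drop off, so a drug that loosens attachment can seem to block movement. In both assays, part of the answer sits in the portion that nobody examines.

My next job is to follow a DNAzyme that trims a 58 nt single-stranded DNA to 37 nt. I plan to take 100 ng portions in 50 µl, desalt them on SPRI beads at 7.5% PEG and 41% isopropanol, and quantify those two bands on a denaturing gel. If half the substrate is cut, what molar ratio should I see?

I too would be measuring one portion and speaking for the whole. My beads correspond to the extracted cells or the membrane, and my supernatant to the medium or lower well. What sorts the molecules here is length, the very thing the reaction changes.

The size of the effect has to be looked up. These conditions recover about 80% of a 58-mer and 11% of a 37-mer. I should therefore see roughly one product to seven substrates, and would mistake 50% cleavage for about 12%.

Short strands need much more alcohol: half recovery takes about 39% isopropanol at 58 nt, but 48% at 37 nt. I'll use 51%, adding 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol to each portion. About a fifth of the product will still escape, so I'll measure each oligo's recovery alone, divide its band amount by that fraction, and test the correction on an equimolar mixture.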